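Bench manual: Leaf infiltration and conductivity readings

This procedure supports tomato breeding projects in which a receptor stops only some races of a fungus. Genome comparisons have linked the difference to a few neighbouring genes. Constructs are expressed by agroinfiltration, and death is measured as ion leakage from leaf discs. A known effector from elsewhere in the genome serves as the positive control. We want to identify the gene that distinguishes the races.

A quick screen of receptor-candidate pairs could wrongly clear the responsible gene. All races may share the recognised effector, with colonising races also making a suppressor that causes no leakage itself.

1. Check the control effector across races. Intact, expressed copies in colonisers point towards suppression.
2. Infiltrate tomato leaves with receptor alone (B) and receptor plus effector (D). These patches define low and high conductivity.
3. On those same leaves, infiltrate receptor, effector and each candidate allele together (S), using alleles from both kinds of race. Only these patches can reveal suppression, so include them from the start.
4. Keep the effector culture's density and total bacterial density constant, topping up with a neutral construct. Otherwise dilution can mimic protection.
5. Add receptor-candidate patches, since ordinary recognition remains possible, and matching patches without receptor to reveal toxicity.
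6. Compute (D − S)/(D − B) per leaf, because leaves differ. A suppressor fits when only the colonising allele lowers leakage, even partly, and neither alters background leakage.
7. Compare alleles with race phenotypes, because transient expression only approximates infection.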